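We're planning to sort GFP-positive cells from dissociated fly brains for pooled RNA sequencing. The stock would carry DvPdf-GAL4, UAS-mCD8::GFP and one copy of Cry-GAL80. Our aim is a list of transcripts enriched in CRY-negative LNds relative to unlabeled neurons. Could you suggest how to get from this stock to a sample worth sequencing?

Sorting straight away could put s-LNv transcripts on your LNd list. A single Cry-GAL80 copy turns this driver off in the fifth s-LNv and the CRY-positive LNd, but the PDF-positive s-LNvs, nominally CRY-positive too, still make GFP and could pass your gate.

Try adding Pdf-GAL80 first, since it removes this driver's GFP from PDF neurons. Stain intact brains of the final genotype for GFP and PDF, and image them beside no-GAL80 controls at identical, unsaturated settings. Start sorting once the PDF cells are blank and the LNds you want remain labeled.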